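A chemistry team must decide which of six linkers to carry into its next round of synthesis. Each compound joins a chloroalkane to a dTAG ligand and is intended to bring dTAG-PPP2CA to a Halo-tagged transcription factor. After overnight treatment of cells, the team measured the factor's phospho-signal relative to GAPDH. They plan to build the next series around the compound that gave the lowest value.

Question 1. Why might this ranking select the wrong linker?

Chloroalkane bridges can deplete a Halo-tagged target dose-dependently without detectably dephosphorylating it. Phospho-signal over GAPDH rewards either outcome, so the winner could simply be the best at removing the protein.

Question 2. What should the choice rest on?

Titrate each compound in cells with matched levels of active PPP2CA, inactive H118Q, or dTAG alone. Divide the whole target smear by GAPDH for abundance, and phospho-signal by total target for phosphorylation. Rank compounds by the fall in phosphorylation that requires active enzyme. Treat loss of target in all three lines as compound-driven depletion.

Question 3. If all six only deplete the target, should the team drop PPP2CA?

No, they should first change the tag pair. PPP2CA can fail on TFEB through Halo-dTAG bridges yet acts rapidly through the non-covalent bromoTAG-dTAG bridge BDPIC. They can retag their factor and try 100 nM for two hours with the same controls. The reason for the difference is not established, so every target needs its own validation.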